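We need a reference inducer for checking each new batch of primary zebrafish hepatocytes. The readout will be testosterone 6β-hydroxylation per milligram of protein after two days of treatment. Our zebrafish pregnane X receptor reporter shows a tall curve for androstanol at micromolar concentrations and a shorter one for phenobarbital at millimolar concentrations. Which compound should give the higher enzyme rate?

Androstanol is a steroid, and hepatocytes metabolize steroids. Active concentration largely reflects receptor binding, which both assays share. Accumulated enzyme reflects synthesis minus decay throughout exposure, so it depends on the cell and on ligand persistence. Hence reporter concentrations roughly transfer, while maxima need not.

Titrate both compounds in hepatocytes over their reporter ranges, taking phenobarbital to 3 mM with viability checks, and choose by measured maximum. Provisionally expect phenobarbital to win about twofold, despite fish lacking the constitutive androstane receptor. Steroid clearance remains an untested explanation, which measuring leftover androstanol would help check.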